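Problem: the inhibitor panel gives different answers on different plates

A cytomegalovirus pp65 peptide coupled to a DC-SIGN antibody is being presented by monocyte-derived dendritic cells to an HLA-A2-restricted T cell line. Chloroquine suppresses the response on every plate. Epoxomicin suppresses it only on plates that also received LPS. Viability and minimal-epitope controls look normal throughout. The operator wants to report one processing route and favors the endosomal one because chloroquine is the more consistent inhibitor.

**Likely explanation.** The epoxomicin difference may be real, because simultaneous TLR4 stimulation can make an antigen's presentation proteasome-dependent. The chloroquine result needs closer inspection. A three-hour exposure at 25 µM can deplete surface HLA-A2, which an epitope control can overlook, probably through saturation.

**Remedy.**

1. Repeat each treatment at its assay dose and duration, with and without LPS, and stain for HLA-A2. Express background-subtracted fluorescence as a fraction of the same donor's background-subtracted vehicle value in the same activation state.
2. Find the epitope dilution that stimulates as strongly as the conjugate, and compare drug with vehicle there. Use this alongside staining.
3. If HLA-A2 declines, or cannot be checked, withdraw the endosomal claim. Report drug sensitivity that could reflect processing, MHC-I supply or both. Reproducibility does not settle this, and changing to bafilomycin requires fresh checks.
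4. Rebuild the panel around treatments that maintain HLA-A2 and viability. Begin with 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor, each present for a 30-minute pretreatment and the entire three-hour pulse. Suppression by both proteasome inhibitors points to the cytosol. Verify this with a cytosolic export assay or TAP blockade.
5. Put unstimulated wells and wells receiving 100 ng/ml LPS on one plate, and interpret them separately. Add LPS with the conjugate, since overnight exposure can leave only about a tenth of the DC-SIGN.
6. Standardize the time after washout, because reversible inhibitors lose their effect. Score CD107a/b after a prompt 45-minute coculture. Include overnight interferon-γ, which can expose TLR4 enhancement absent from the early readout.

**Cautions.** Evidence for the HLA-A2 loss is thin, and it has not been proved to cause weaker responses. Normal staining and normal diluted-epitope responses make it an unlikely culprit. The LPS switch also has limited support and needs verifying for each conjugate.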